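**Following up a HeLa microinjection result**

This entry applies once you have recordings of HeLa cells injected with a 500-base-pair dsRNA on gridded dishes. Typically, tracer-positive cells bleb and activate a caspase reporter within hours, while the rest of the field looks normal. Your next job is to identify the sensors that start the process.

Test endosomal signalling alongside PKR, even though the needle entered the cytoplasm. A quiet field argues only against leakage.

1. Record parental cells and PKR, TRIF, double and MAVS knockouts between 3 and 24 hours. Removing TRIF protects partly, which one late image can hide. Removing both PKR and TRIF should protect fully.

2. Inject after six hours in either 20 µM chloroquine or 20 mM ammonium chloride. Protection with intact G3BP1/TIAR granules points to acidified endosomes.

3. Always compare single and paired stimuli, because TLR3 alone looks almost harmless. Use 5 µg/ml poly I:C in the medium and 10 nM coumermycin on PKR knockouts carrying gyrase B–PKR. Paired fractional survival below the product of the single values suggests synergy, and TRIF deletion should abolish it.

4. Probe for both cFLIP isoforms and cleaved caspase 8. Translation arrest by PKR drains cFLIP, allowing the TRIF signal to kill.

5. Knock out TLR3 before naming it, since the drugs are nonspecific and the RNA's route into endosomes is unresolved.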